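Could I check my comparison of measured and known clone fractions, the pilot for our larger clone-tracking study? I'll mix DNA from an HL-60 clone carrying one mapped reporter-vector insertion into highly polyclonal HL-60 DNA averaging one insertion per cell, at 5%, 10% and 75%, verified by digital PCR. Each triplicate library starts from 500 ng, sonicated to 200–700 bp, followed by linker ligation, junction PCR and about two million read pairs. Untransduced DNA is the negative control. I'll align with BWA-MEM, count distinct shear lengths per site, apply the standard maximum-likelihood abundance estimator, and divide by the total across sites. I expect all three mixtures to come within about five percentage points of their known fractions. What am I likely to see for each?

I'll start with molecule numbers. At roughly 6.6 pg per genome, 500 ng is about 75,000 cells. Both populations are HL-60 with one insertion per cell on average, so DNA fraction should equal insertion fraction. The clone contributes about 3,800, 7,500 and 56,000 junctions. Two million read pairs give over 25 per input junction, so depth looks adequate, and counting lengths removes most PCR bias.

But how many lengths can one site have? With 200–700 bp fragments, I get only about 500 to 700. Background sites rarely repeat a length, whereas the clone's molecules all compete for the same few hundred. The estimator corrects for collisions, but it relies on some lengths remaining unoccupied. With 500 lengths, it loses resolution around 500 × ln(500), or 3,000 molecules. Rare lengths stretch that somewhat, but make the answer sensitive to the fitted distribution.

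Could low recovery save this? At 1%, the largest clone yields only 560 molecules, which is manageable. At 10%, I get 380, 750 and 5,600. The first two are correctable, but the third saturates, and an estimate near 3,000 against 1,900 background junctions reads about 61%. At 30% recovery, it reads about 35%, while the smaller mixtures remain roughly correctable. Recovery is unmeasured, so these figures are illustrative, but I can't count on it being poor. More reads won't create more lengths, and triplicates would share the bias.

So I expect the 5% mixture to land near its target, and the 10% mixture to be close or somewhat low, probably within five points. The 75% mixture is likely to read substantially low, potentially by tens of points. I'd put a random molecular barcode in the linker before making these libraries, and count distinct barcode and shear-position combinations per site.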